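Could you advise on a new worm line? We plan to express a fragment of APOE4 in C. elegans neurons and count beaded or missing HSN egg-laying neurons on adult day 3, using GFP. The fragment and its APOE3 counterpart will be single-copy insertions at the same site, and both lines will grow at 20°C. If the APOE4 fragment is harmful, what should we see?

Most people would ask about copy number, but your matched insertions settle that. My concern is that you recognise harm through just one of its possible outcomes. Anything that fails to reach that outcome disappears from the count. Immunologists lose tumour-killing T cells this way when they select only those that also multiply.

Your neurons must crumble to be counted, so you might see little difference and acquit a harmful fragment. With full-length APOE4, beading and loss sometimes follow dysfunction by day 3 and sometimes don't, and the reason is unknown.

Those worms also develop bent, hooked or overlong proximal axons. Although these suggest misguidance, they become commoner with adult age and track egg-laying failure. I suspect your fragment could do likewise. To find out, sterilize both imaging groups with FUdR from mid-to-late L4 and score paths at L4, day 1 and day 3. An acquired defect should emerge late and match internal hatching in unsterilized siblings. Keep your original count separately, confirming missing somas by differential interference contrast.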